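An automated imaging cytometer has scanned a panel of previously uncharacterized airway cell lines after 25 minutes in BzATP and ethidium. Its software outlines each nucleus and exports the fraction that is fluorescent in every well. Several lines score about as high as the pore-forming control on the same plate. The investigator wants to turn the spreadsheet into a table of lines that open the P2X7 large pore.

Consider how a nucleus becomes positive. As a rough model, dye starts entering after a delay d, and its signal above background grows at rate r. It crosses a threshold H at time t = d + H/r.

The scan records only whether t is under 25 minutes. Early, fast entry and late, slow entry can thus give identical counts, so onset must be measured.

Furthermore, r depends on the dye. A restricted route can carry small ethidium while r stays near zero for the larger TO-PRO-3. The canonical pore carries both. No ethidium count can separate these cases, so the second dye is essential.

It follows that each line and the control need both dyes in parallel wells, with vehicle, agonist, and agonist plus selective antagonist. Image every few seconds for at least 20 minutes at 37°C and controlled pH. Count attached cells exceeding each dye's vehicle mean by three standard deviations, and compare onsets.

List lines with antagonist-sensitive uptake of both. Mark ethidium-only lines "large pore not detected under these conditions", provided the control admits both. Charge also affects r, so no exact size cutoff follows.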